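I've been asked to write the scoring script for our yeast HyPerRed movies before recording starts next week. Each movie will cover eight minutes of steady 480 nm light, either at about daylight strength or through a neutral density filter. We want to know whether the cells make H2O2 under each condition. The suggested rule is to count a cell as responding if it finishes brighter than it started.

That rule could miss every responder. Blue light bleaches HyPerRed, so even with H2O2 rising, I expect traces to hold for around two minutes and then sink, fastest without the filter. The timing is only loosely established, so I'll check our first movies.

What I need to detect is a smaller loss than in peroxide-blind C199S cells. I'll request matching C199S movies with and without the filter, scale all cells to their pre-light brightness, and divide sensor values by the corresponding control mean, frame by frame. Ratios above 1 will point to peroxide.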